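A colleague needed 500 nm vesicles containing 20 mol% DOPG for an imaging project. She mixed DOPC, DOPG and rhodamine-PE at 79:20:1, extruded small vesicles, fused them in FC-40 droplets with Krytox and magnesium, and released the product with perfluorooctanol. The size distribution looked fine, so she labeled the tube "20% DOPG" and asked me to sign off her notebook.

That label needs checking. Fusion and release retain DOPC and the dye only about a third as well as DOPG, so her tube may contain over 40% DOPG. She should analyze the starting mix and product by LC-MS with internal standards. Each lipid's final-to-initial signal ratio, normalized to DOPG's, gives its retention. Dividing each target fraction by its retention and rescaling to 100% gives the next recipe, provisionally about 8% DOPG. This correction is untested, so I would sign off only after she measures the new batch's composition.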